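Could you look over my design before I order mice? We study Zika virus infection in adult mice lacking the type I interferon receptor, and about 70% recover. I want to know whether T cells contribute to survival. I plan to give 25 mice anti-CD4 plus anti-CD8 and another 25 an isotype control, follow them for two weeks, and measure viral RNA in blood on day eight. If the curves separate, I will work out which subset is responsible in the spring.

Add anti-CD4 alone and anti-CD8 alone now, sizing the experiment for those arms. A partial T cell response can be worse than none, so doubly depleted mice may resemble controls while both single depletions reduce survival. Test each arm against isotype by log-rank at 0.05/3, and compare combined with single arms, also with correction. Before dismissing T cells, maintain depletion, weigh daily, and measure survivors' tissue virus at three weeks, because day eight can miss delayed clearance. Findings differ between models, so use these readouts to check which pattern yours follows.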